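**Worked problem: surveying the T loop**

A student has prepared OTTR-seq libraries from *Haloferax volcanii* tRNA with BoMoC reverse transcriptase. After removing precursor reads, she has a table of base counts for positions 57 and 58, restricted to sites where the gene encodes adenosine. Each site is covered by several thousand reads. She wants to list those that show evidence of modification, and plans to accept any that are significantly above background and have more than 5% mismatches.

A list hastily tightened to 10% could omit real, partial modifications. That stricter cutoff belongs to reference G and C, where unmodified sites in these libraries often exceed 5% and still pass significance tests. Every site in this table is an encoded A, which has a lower background, so the student's plan is sound. She should divide non-reference counts by coverage, test against the background for A, and call sites above 5% with Benjamini–Hochberg adjusted p < 0.05. Significant sites with lower rates remain moderate-confidence candidates.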